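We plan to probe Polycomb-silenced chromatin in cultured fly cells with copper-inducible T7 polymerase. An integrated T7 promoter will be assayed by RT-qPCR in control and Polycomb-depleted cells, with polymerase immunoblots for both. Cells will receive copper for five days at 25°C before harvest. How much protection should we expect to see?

Most people would worry about unequal polymerase levels, but your immunoblots will reveal those. My concern is the lone reading taken days after the switch, since continuing processes can undo an early effect. When dynamin is blocked in the larval gut, fat accumulates within hours but has dwindled by the next day, possibly because uptake also fails.

Here copper is the switch, and protection could be what dwindles. I suspect you will see too little and dismiss Polycomb as a barrier, though I cannot predict the size.

Silenced yeast chromatin blocks T7 polymerase strongly and then leaks, falling from about 200-fold repression at two hours to about 2.5-fold under continuous induction. There the answer is to pre-grow in raffinose, add galactose and sample early. Likewise, grow your cells without added copper, then induce and sample at 0, 2, 4, 8 and 24 hours, as well as day five. A shrinking ratio would indicate escape, in which case use the earliest point with strong transcription in the depleted cells.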